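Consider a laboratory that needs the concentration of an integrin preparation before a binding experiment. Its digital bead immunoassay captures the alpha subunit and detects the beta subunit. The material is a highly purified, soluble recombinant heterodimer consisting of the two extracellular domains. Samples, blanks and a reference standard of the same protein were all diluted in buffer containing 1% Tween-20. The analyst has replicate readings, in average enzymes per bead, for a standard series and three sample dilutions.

An analyst who hurriedly marked these readings down to allow for a detergent gain would underestimate the stock. Such a gain is a concern when two surface proteins are measured together on vesicles. Tween-20 can then increase the count, probably by generating more membrane fragments that carry both, which is why prolonged sonication makes the better negative control for those samples.

This preparation consists of soluble extracellular domains. Each molecule has one alpha and one beta subunit, and there is no membrane that could break into additional detectable pairs. Any ordinary effect of the buffer on antibody binding is shared by the standards. The usual calibration therefore applies.

1. Inspect the replicates and confirm that their agreement and the blank readings meet the assay's normal limits.
2. Plot average enzymes per bead against the known standard concentrations. Fit the established calibration model, commonly a weighted four-parameter logistic curve.
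3. Read the standards back through the fit to confirm acceptable recovery across the quantifiable range.
4. Keep the sample dilutions that fall inside that range. If none does, repeat the measurement at a more suitable dilution.
5. Interpolate each retained reading, handling blanks the same way for samples and standards. Calculate stock concentration as interpolated concentration × total dilution factor.
6. Compare the estimates from the different dilutions. If they agree within the assay's precision, report their mean and spread. If they drift with dilution, look for the usual causes, such as pipetting error, adsorption or interference from the stock buffer.

The result is the concentration of heterodimer recognized by both antibodies, relative to the reference standard. The routine buffer blank supplies the background, and the analyst can use the value to plan the binding experiment without a sonication series or a correction for fragmentation.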